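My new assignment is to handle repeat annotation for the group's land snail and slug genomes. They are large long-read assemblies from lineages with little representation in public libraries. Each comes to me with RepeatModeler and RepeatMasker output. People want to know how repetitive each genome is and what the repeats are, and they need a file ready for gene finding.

These tables arise when one program builds consensus sequences for interspersed families and another maps them back, adding short tandem repeats along the way. Long reads can preserve huge satellite arrays that neither program is designed to catch. I should therefore regard each total as potentially far too low, however sensible it looks.

For every genome, I need a duplicate with the interspersed repeats hardmasked. I will search its scaffolds using standalone Tandem Repeats Finder, starting from `2 7 7 80 10 50 500 -d -h -l 10` and testing whether period 2000 helps on one chromosome. Merged, zero-based hits then join the RepeatMasker intervals. That union serves twice: its share of the assembly is my total, and its coordinates softmask the original for gene finding.

Too little is known to borrow a correction between species, so I will report each tandem gain separately and dot-plot the leftovers for periodicity.

As for what the repeats are, matching interspersed totals will not guarantee matching classes. I will compare against HiTE and give ranges.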